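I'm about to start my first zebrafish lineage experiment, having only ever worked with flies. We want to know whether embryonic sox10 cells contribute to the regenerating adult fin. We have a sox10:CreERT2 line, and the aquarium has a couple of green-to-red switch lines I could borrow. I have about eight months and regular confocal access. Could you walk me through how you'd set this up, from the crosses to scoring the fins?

Cross sox10:CreERT2 to both switch lines, ideally including ubi:Switch. Check the adult fins first, since reporters can silence, and even bright ones can miss a cell type.

Treat embryos with 5 to 10 µM 4-hydroxytamoxifen in darkness from about 12 to 48 hours, preheating the ethanol stock at 65°C for ten minutes to restore activity. Wash well, select larvae with red crest derivatives at five days and raise about 30 per line, plus vehicle-treated siblings to reveal leakiness. Blind spots vary and your lines may have none, so check by also raising siblings injected with Cre mRNA at the one-cell stage.

At three months, image the caudal fins, amputate halfway and reimage each fish at 3, 7, 14 and 28 days. That leaves time for one repeat.

Score red cell types per fish, expecting glia and pigment cells. Pigment autofluoresces, so include Cre-negative controls, and confirm any apparent osteoblasts with Zns5 staining. Trust a negative only if your pulse switched crest efficiently and that cell type is red in the injected siblings' regenerates.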